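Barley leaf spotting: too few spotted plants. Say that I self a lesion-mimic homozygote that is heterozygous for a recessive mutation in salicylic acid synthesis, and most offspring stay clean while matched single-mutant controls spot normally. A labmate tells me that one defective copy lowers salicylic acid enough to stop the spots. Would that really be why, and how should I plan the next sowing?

That explanation is only a possibility. A normally recessive mutation can suppress lesions with one copy, but a peculiarity of the allele or a linked modifier could also be responsible.

You can plan without knowing the cause. Induce and genotype a small family beside matched controls. Expect one quarter spotted if heterozygotes stay clean, and three quarters if only suppressor homozygotes do. For partial suppression, weight the spotting frequencies with zero, one and two copies by 1/4, 1/2 and 1/4. Sow for that fraction, and confirm double homozygotes by PCR.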